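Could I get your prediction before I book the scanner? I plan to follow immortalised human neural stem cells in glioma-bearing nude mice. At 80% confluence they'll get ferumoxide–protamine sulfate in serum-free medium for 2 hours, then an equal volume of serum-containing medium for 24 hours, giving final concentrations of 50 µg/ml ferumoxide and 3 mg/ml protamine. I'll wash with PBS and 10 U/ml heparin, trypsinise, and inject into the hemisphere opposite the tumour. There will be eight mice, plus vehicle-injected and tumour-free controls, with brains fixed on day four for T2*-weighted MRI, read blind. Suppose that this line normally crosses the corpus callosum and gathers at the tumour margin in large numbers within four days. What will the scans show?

Ferumoxide particles have a negatively charged surface and enter these cells poorly on their own. Protamine is a strongly positive peptide that binds them into complexes the cells can endocytose. The iron then sits in endosomes and produces signal loss on T2*-weighted images wherever the cells carry it. That takes very little protamine, normally a few micrograms per millilitre with 50 µg/ml ferumoxide.

You have written 3 mg/ml, which is about a thousand times that, and it would be 6 mg/ml during the serum-free step. At those concentrations a polycation binds to and disrupts cell membranes. Could the serum or heparin rescue things? I don't think so. The serum arrives after two hours of exposure and won't neutralise that much protamine, and the heparin wash comes a day later, after the damage is done. I'd expect the cells to round up, detach and mostly die, with many lost in the washes.

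So you would probably notice at harvest that there is little worth injecting. If you went ahead, you would be delivering mainly dead or dying cells and iron aggregates. The line's usual ability to home wouldn't help, because migration requires living cells.

The scans would then show a dark patch at the injection site and along the needle track, in both tumour-bearing and tumour-free mice, with no convincing trail across the corpus callosum or accumulation at the tumour margin. Any tumour-side spots from bleeding should be similar to those in your vehicle controls.

Check whether “mg” is a slip for “µg”, and use 3 µg/ml. Confirm viability and Prussian blue labelling on a trial flask before booking. With that corrected, I would expect dark spots along the callosal route and clustered around the tumour margin by day four.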